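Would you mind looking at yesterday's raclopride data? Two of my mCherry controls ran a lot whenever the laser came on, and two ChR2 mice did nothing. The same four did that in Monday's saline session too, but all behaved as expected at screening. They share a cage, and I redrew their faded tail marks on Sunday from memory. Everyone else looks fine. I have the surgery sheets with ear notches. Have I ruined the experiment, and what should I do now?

You almost certainly haven't ruined it. From your description, the likeliest explanation is that the two ChR2 mice and two controls exchanged identities when you redrew the marks. They share a cage, behaved correctly before Sunday, and reversed under saline as well, so raclopride isn't the cause.

Before running anything else, check the ear notches of every mouse in that cage against the surgery sheets. Ask a colleague who doesn't know the results to read them, and photograph each notch alongside the current tail mark before changing anything, because those marks are your link to this week's files.

If the notches confirm the swap, reassign the sessions since Sunday to the correct animals. Leave the raw files untouched, keep a dated record of the correction, and tell your supervisor. This is legitimate because the notches identify the mice independently of their behaviour. Also check what each mouse actually received, since doses calculated from another animal's weight may be off and your treatment order may have changed. If they got the intended treatments, keep the data. Otherwise, repeat the affected sessions after your usual washout.

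If a notch is torn or ambiguous, don't assign identity from the laser response, as that is your outcome measure. Give the mouse a new permanent ID and resolve its group by blinded histology. If both constructs carry mCherry, you will need to distinguish membrane-bound ChR2 from the cell-filling control, or stain for ChR2. Exclude any mouse you can't resolve, and report why.

Should the notches match the current marks, keep the labels and repeat the screening test without drug. Check the ferrules and implants in the nonresponders, and look for light leakage that could startle the controls, then confirm expression and placement at the end.

From now on, read the notch at each weighing and refresh tail marks twice a week, one mouse at a time with the sheet beside you.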